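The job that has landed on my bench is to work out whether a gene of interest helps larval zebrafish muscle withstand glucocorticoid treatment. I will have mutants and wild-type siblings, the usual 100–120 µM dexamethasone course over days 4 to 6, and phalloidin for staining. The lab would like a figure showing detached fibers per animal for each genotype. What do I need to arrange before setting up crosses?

First I need to be sure there will be something to plot. Larvae on this course induce atrophy genes, yet their fibers look intact when fixed directly. A minority develop curved trunks and disorganized fibers, but I can't build the comparison on them. Two bars near zero would tell me little about vulnerability.

Heat at the end gives me a workable test. It produces mild detachment in treated wild types, and more in sirt1 mutants and ubl5 morphants. Whether my mutant resembles those is the thing to find out.

So I need enough embryos for four conditions per genotype, with drug and vehicle each represented heated and unheated. Without the heated vehicle fish, I could mistake simple heat sensitivity for a steroid effect. Without the unheated fish, I wouldn't know what was already there.

Nothing gets warmed before dosing. Two hours at 37 °C lowers later detachment in short regimens that include etomoxir and chloroquine, and I don't want to risk that protection.

On day 6, the challenge dishes go into a 39 °C bath for one hour, with no tricaine, while their partners stay at 28.5 °C. I'll watch that mutants and siblings swim similarly. Perhaps heat works by making them pull on weak fibers, or perhaps it damages the muscle directly. With that unresolved, unequal activity would complicate my reading.

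Then I fix immediately, stain, and get a labmate to hide the labels before I count fibers that have sprung back from somite boundaries. If vehicle wild types show damage, I shorten the bath. If nothing detaches, I check fbxo32 and trim63a induction in unheated siblings set aside for RNA.

It isn't established that heating resolves genotypes better than direct fixation, so both temperatures belong in the figure. I'll set up crosses for eight groups and title the plot "Susceptibility to detachment under heat challenge."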